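When does a repeat add nothing? Antibody-based mapping of proteins on DNA can miss occupied sites near gene starts, possibly because other machinery blocks access. A second map made on that principle tends to miss them again. Repetition cannot expose a weakness that every repeat inherits.

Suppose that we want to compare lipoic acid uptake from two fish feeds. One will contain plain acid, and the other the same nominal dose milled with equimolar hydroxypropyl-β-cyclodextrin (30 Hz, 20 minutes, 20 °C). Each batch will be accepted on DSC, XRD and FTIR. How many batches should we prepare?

Every batch faces the same kind of evidence, so one oversight could pass them all.

- The mapping principle corresponds to judging by loss of the crystal's signatures.
- The hidden site corresponds to missing drug.
- The second map corresponds to another technique or batch.

Consistently underdosed feed would make the formulation's uptake look too low.

Settle content before replication. Brief, cooled milling can cost about 40% of lipoic acid, probably through local heat and shear, while all three tests suggest complexation. Assay several portions per batch by HPLC, with an unmilled mixture as the extraction control. Match feeds by intact acid, switching to freeze-drying if recovery is poor. Then choose the number of batches from the variation in measured loading.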